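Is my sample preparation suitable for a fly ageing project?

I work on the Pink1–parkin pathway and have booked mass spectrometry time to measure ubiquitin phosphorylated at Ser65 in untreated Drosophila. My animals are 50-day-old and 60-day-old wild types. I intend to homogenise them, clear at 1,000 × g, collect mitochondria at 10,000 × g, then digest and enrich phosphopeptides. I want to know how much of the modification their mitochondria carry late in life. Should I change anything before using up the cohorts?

Your preparation is suitable, so go ahead with it.

The thing I looked for in your question was the genotype. When flies have no parkin, basal phospho-ubiquitin collects on enlarged, disrupted muscle mitochondria, and a crude mitochondrial pellet misses much of it, probably because those organelles sediment differently. For such mutants I would recommend blotting whole animals lysed directly in detergent. You have aged wild types, for which mitochondrial fractions are a working input for mass spectrometry.

Homogenise in cold isolation buffer containing protease and phosphatase inhibitors. Take the supernatant from your 1,000 × g spin, pellet it at 10,000 × g, and assay the protein. Digest the same amount from each sample, enrich the phosphopeptides and measure the ubiquitin peptide carrying phosphorylated Ser65. Prepare independent pools of both ages side by side, so that handling is not confused with age.

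If you later add young wild types, budget for milligrams of mitochondria and keep the phosphopeptide step, because they contain only traces of the modification.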